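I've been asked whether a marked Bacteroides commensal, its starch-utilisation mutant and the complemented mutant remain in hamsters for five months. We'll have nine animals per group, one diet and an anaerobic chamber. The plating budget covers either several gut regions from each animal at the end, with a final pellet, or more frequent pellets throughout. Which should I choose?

The time course is appealing, but every point on it depends on an event additional to the one I'm asked about. Repeating such a measurement needn't recover the positives that never produce that event. It's like measuring a nuclease by yeast death when it cuts near an expendable chromosome tip: the cells rebuild the end and survive, however often I count them.

For me the additional event is detectable shedding. A long run of blanks could persuade me that the mutant had gone and the complement had failed, with both still there.

I know that enterobacteria in mice can outlast their last positive pellet by two or three months, and that a complemented strain can then match the wild type internally. That is unexplained, and only grounds for suspicion with Bacteroides in hamsters, but the first option tests it directly.

I'll choose the gut regions. Every hamster stays to five months, whatever it sheds. I'll weigh and plate contents of the proximal small intestine, ileum, cecum and colon separately and anaerobically, check them against the final pellet, and decide persistence and rescue within each region.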